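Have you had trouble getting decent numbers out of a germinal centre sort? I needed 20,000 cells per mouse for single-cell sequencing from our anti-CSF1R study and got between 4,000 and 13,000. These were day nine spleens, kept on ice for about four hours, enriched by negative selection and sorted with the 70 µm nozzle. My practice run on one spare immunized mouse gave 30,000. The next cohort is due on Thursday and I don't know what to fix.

My first suspicion is that the study spleens contained fewer germinal centre cells, possibly because of anti-CSF1R. One practice mouse is a shaky benchmark.

Before Thursday, compare spleen counts, germinal centre frequencies and sort reports by group. If only treated mice are low, it's probably biology. If controls are low too, suspect immunization or handling. Staining a counted aliquot before and after enriching a spare spleen will show any loss there. Check that your cocktail spares germinal centre cells.

These cells die quickly, so stagger harvests to sort within two hours, use the 100 µm nozzle at about 20 psi, and collect into coated tubes containing cold medium with 20% serum.

If numbers stay low, hashtag and pool mice, which reduces washing losses. A few thousand cells each usually resolves the main populations, though rare clones need more.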